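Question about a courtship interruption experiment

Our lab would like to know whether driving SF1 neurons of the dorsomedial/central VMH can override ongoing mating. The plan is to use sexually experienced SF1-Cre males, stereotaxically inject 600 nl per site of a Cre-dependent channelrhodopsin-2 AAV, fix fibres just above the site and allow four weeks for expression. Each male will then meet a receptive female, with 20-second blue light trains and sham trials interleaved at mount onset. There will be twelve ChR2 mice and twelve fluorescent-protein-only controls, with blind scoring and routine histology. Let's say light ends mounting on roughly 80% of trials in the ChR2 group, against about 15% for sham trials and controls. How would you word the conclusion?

Your readout is simply whether the male stops mounting, so I would ask what else could make him stop. Mounts end spontaneously, and a flash of light or slight tissue warming could distract him. If activating the neurons did nothing, though, illuminated ChR2 males would stop about as often as illuminated controls. Those controls sit at 15%, as do the sham trials, so these effects cannot account for 80%. The low sham rate also argues against lasting fear carrying over between trials.

The 600 nl injection will probably spread beyond the dorsomedial/central VMH, which deserves thought because the neighbouring ventrolateral part regulates mating and aggression. However, expression requires Cre, and adult SF1 expression is concentrated in the dorsomedial and central divisions. It would take substantial ventrolateral labelling within reach of the light to change the attribution. That is unlikely, and your histology will show it if present.

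Finally, these neurons can drive freezing and flight, and either would end a mount. That is quite likely to be how the effect works, but a defensive response displacing mating is still an override, which is what you asked about. It only means you should avoid claiming a dedicated mating-inhibition circuit or reduced sexual motivation. You can describe what the males do on dismounting from the same videos.

I would write: "Optogenetic activation of SF1-expressing neurons in the dorsomedial/central VMH is sufficient to interrupt ongoing mounting in sexually experienced male mice. Stimulation terminated mounting on approximately 80% of trials, compared with approximately 15% in sham trials and in fluorescent-protein controls."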